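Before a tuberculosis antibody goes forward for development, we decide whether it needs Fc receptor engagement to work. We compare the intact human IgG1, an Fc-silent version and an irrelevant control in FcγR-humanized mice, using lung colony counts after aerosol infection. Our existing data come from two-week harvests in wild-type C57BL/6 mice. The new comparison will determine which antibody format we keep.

1. Compare the formats at three weeks. At two, humanized controls may have low burdens that only approach wild-type levels by week four. Compressed differences could make Fc engagement look dispensable.
2. Dose every arm on days −1 and 10 so that exposure lasts. The harvest still precedes the anti-human response expected at four to five weeks.
3. Choose a format only if control burdens left room for a measurable drop. Support for this timing is narrow, so check untreated mice of both strains at two, three and four weeks when possible.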